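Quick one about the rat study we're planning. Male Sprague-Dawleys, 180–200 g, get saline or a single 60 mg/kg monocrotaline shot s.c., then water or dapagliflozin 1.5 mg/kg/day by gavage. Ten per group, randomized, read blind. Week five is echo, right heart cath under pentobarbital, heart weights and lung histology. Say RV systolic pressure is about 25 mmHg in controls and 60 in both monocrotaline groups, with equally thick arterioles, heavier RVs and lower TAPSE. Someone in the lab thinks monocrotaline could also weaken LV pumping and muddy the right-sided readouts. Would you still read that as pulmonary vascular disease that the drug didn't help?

Monocrotaline passes from the injection site to the liver, where some is detoxified and some becomes a short-lived reactive pyrrole. Part binds locally, while much of what escapes meets the lung's capillaries first and injures the endothelium. Less reaches the coronary circulation, so LV injury is possible.

For that injury to explain the catheter reading, left atrial pressure would have to rise and transmit backwards. Supplying most of a 35 mmHg increase would require severe left heart failure with pulmonary congestion, which is not typical at this dose. Reduced LV output here usually follows underfilling and septal shift caused by the overloaded RV. Mild direct injury might affect TAPSE slightly, but thick arterioles, a heavier RV and 60 mmHg together fit precapillary disease. LV function and left atrial size can be checked on the planned echo.

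At the final measurement, pentobarbital can lower pressure and TAPSE, but all groups receive it, and it cannot erase differences in arteriolar thickness or RV weight.

Yes, this reads as monocrotaline-induced pulmonary vascular disease with RV hypertrophy and dysfunction, with no detectable benefit from dapagliflozin at 1.5 mg/kg/day on this schedule.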